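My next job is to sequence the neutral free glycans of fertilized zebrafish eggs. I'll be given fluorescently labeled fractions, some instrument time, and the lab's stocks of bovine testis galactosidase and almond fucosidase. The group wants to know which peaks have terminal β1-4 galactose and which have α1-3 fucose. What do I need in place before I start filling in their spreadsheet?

The "no" cells will be the hard ones. My instinct is to write "no" whenever a peak stays still, but egg glycans assigned a Galβ1-4Gal cap can sit through either digest unchanged. I can't say how much resists, and the cap itself is mostly an inference from composition and known zebrafish structures. Still, a motionless peak can't prove absence.

So I need LC-MS first. If the core and one galactose per antenna don't use up all the hexoses, I'll mark the peak as possibly capped.

I also need an authentic capped, fucosylated standard, since my Lewis x and Galβ1-4GlcNAc controls could digest perfectly and hide the problem. Without one I can try a marked peak, though only cleavage would be informative. I'll run both enzymes at normal strength and see whether tenfold helps. If anything moves, I'll count the losses by MS to check that the capped antenna was cut.

I'll write "no" only after that validation, or with support from MS/MS against standards, methylation analysis or NMR. Other survivors get "resistant, unresolved".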